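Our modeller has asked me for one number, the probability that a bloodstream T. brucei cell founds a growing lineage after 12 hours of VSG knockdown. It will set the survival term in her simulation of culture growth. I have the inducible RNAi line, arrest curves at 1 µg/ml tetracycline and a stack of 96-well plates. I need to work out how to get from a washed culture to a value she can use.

First I must find the smallest doxycycline dose that gives the whole arrest. Our usual tetracycline is probably hundreds of times more than necessary. Whatever survives the wash could prolong RNAi, and each well left empty for that reason would enter her model as a biological failure to recover.

I'll centre the search on 300 pg/ml. Doxycycline is the more potent inducer, but at that level washing removes enough for cells to resume growth. Cutting tetracycline to about 2 ng/ml could also arrest them, although it is reported to be less repeatable.

1. I'll prepare medium with tetracycline-free serum and record growth at 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml doxycycline, with 1 µg/ml tetracycline as the reference.
2. I'll keep the lowest concentration that follows the reference in all repeats. Partial arrest would inflate her number by including cells that never stopped.
3. I'll induce at about 3×10^5 cells/ml for 12 hours, pellet, wash in 20 ml medium and resuspend with selection drugs but no inducer. An uninduced culture gets identical handling.
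4. I'll immediately plate tenfold dilutions of both. From a dilution with some empty and some positive wells, cloning efficiency is −ln(fraction of empty wells) divided by cells plated per well. Induced efficiency divided by control efficiency gives her relative survival.
5. I'll monitor the flasks and VSG mRNA for three days or more. Growth may lag by a day and mRNA may need two to three. A flask can refill from a few percent of its cells, so the number has to come from the plates.
6. I'll challenge recovered cultures with 1 µg/ml tetracycline. Any that keep growing are suspected RNAi escapers.

The starting dose rests on one line, and washout failure at high doses is a precautionary concern that hasn't been demonstrated. I'll therefore give her the value labelled with its clone, dose and pulse length.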